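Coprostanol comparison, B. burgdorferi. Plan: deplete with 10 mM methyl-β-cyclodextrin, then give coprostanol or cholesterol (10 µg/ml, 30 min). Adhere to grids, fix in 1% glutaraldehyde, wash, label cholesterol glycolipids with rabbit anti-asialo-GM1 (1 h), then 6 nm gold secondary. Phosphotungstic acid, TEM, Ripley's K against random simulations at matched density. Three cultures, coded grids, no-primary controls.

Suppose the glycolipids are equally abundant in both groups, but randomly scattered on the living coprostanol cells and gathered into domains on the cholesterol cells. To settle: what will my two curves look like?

Expect the curves to separate. Plotted as L(r) − r, the cholesterol curve should rise above the random envelope and peak at a distance on the order of the domain size, probably tens of nanometres. The coprostanol curve should stay near zero, within or close to the envelope.

Could glutaraldehyde itself gather the glycolipids into domains? It would have to link them together or sweep them up with proteins. It reacts mainly with amines, which these glycolipids lack, and at 1% it rapidly cross-links the abundant surface lipoproteins roughly where they sit. That meshwork should hinder large rearrangements during labelling, although it does not completely immobilise lipids. Both groups also get the same fixative, and there is little reason for it to turn a random distribution into domains like those on the cholesterol cells.

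A small rise at the shortest distances is possible in either group, since antibodies can bridge neighbours and more than one gold particle can bind a primary. The comparison to read is the broader peak at domain scale.

Equal abundance should give broadly similar gold counts, and the density-matched simulations allow for remaining differences. Run them within each cell's outline, confirm that the no-primary grids are nearly bare, and compare the curves with culture as the replicate.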